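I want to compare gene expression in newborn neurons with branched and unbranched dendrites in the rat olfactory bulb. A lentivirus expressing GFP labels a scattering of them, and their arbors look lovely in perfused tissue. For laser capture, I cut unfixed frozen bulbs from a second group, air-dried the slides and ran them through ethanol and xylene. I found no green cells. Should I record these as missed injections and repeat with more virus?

**Best answer:** Scoring these as misses could discard perfectly good injections. Freezing and thawing damage membranes, and soluble GFP apparently leaks away within minutes as sections dry. Fixation hides this, and more virus won't prevent it.

Since you need dendrites, use a fluorophore fused directly to a multipass membrane protein, such as ChR2-YFP or eNpHR3.0-YFP, with no intervening 2A or IRES. Label about a tenth of the cells. Air-dry 10–12 µm sections for five minutes, give them 30 seconds each in 75%, 95% and 100% ethanol, then a minute in xylene. Classify at 40×, capture promptly and lyse within an hour.

Support for this is qualitative and comes from mouse dentate gyrus and cultured cells, so check that you can distinguish your two shapes in one unfixed rat bulb. These anchors are working channels or pumps and might affect expression.

If somata alone would ever do, first pilot your current reporter with tissue embedded fresh and sections kept frozen until rapid dehydration. That can preserve tdTomato and, less cleanly, EGFP.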